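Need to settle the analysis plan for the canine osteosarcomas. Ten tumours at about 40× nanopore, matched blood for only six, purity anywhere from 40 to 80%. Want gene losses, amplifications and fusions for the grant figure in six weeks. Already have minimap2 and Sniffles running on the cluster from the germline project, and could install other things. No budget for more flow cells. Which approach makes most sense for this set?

I'd keep minimap2, add Severus for somatic breakpoints, and run a separate copy number analysis. Sniffles alone will miss many losses and amplifications in genomes this rearranged.

- In week one, align everything to one reference, such as canFam4, and take one matched pair through the whole pipeline.
- In weeks two and three, run Severus on the six pairs. Run the other four tumour-only, filtering against all six bloods, your germline project if it's canine, and Dog10K variants. Label these calls putative somatic, because private germline variants will remain.
- Alongside that, run CNVkit in whole-genome mode with 20 to 50 kb bins and pooled bloods as the reference. Estimate purity and ploidy using SNP allele fractions, since at 40% purity a homozygous loss in a diploid tumour still retains 60% of normal depth.
- In weeks four and five, annotate genes and inspect every plotted event in IGV, particularly TP53, CDKN2A, PTEN, RB1, SETD2, DLG2, DMD and MYC. Call fusions candidates unless RNA supports them.

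SAVANA is a good alternative for the pairs if you want breakpoints, copy number and purity together. If installation takes over a week, fall back on Sniffles in both standard and mosaic modes plus read depth. Its coverage filter can discard real deletions over about 50 kb, so try --long-del-coverage 1.5 and check new calls against depth and junction reads. Take large gains from depth, since Sniffles can miss them even with relaxed filters.

Use week six for a gene-by-tumour plot showing purity and matched status, because low-purity samples will lose subclonal events.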